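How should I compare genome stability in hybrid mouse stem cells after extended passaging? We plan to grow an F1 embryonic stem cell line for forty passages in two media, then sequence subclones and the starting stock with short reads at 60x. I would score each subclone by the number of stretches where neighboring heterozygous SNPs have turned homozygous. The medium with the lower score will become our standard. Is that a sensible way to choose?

Most people would count every run of two or more homozygous SNPs and trust the depth. In hybrid yeast, however, tracts with fewer than ten SNPs, particularly two or three, sometimes contain calls that conflict with spores from the same line, despite deep coverage and careful alignment. Tracts with ten or more hold up. If your cells behave similarly, doubtful calls could choose your medium for you.

Start by scoring only tracts with at least ten SNPs, listing the rest as candidates. This loses real small events too, so report the threshold with the scores. Then rescore at two SNPs and see whether the ranking changes.

Ten comes from one yeast hybrid and pipeline, and mouse data may need another value. Calibrate it by Sanger sequencing about ten short tracts and a few long ones in the subclones and starting stock. A real event is heterozygous in the stock and homozygous in the subclone, so this check serves whether the conflicts stem from diploid miscalls or poor mapping. Add back confirmed tracts, and validate a larger set before relaxing the threshold.

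Choose your medium on the tracts that reach ten SNPs or pass that check.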